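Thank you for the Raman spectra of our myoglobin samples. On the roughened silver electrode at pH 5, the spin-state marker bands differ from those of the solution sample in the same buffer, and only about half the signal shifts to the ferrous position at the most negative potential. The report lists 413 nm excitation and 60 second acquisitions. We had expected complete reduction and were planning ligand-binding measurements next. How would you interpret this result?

The likeliest interpretation is that myoglobin partly unfolds or loses haem on the silver, encouraged by pH 5, leaving a mixed population that is only partly reducible. I would postpone ligand binding, since it may not reflect native protein, and check the following.

1. Exclude laser damage using a tenth of the power and short acquisitions on fresh spots. If the spectra improve, keep the sample moving.
2. Deoxygenate, hold the potential longer, then add dithionite. Further reduction only with dithionite indicates poor electrical contact or an insufficiently negative potential.
3. Repeat at pH 7 on silver coated with a carboxyl-terminated thiol, which limits direct metal contact.

Proceed once the marker bands match solution and reduction is reversible. Otherwise, measure binding in solution with dithionite-reduced protein.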